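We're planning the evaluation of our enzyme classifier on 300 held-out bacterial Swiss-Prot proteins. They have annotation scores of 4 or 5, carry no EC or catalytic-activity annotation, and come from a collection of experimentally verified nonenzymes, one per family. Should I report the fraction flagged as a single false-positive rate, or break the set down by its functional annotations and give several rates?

Proteins without enzyme annotation can make a misleading test set. When an empty field is the only reason for calling something negative, overlooked positives get in. In Swiss-Prot these are enzymes whose activity is noted elsewhere in the entry, and flagging them inflates the apparent error.

That requires the label to depend on the empty field, however. Yours rest on experiments, and the fields are empty for good reason. Sorting by annotation wouldn't make the labels any firmer, and would leave you with small, noisy groups.

Report the single rate. Divide the number flagged by 300, state the threshold, and give a binomial confidence interval.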